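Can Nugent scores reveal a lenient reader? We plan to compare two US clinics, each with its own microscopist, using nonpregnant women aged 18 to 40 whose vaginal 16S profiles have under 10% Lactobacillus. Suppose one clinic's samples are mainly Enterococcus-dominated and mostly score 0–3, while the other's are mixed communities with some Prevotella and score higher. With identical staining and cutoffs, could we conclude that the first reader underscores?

Best answer: Your groups are matched only on what they lack. That leaves them free to differ in what they contain, and a grading system may respond unpredictably to contents it wasn't designed for. Differences between specimens then get attributed to observers. Here, scarce Lactobacillus seems to guarantee about four points at both clinics, so you could blame the first reader for a difference in communities.

Vaginal communities dominated by Enterococcus, like those dominated by Staphylococcus, most often get 0–3 even though the rules suggest intermediate scores. Reading habits might contribute, but the cause is unknown, and this result wouldn't single out your microscopist.

Replace the 10% grouping with fixed reference subtypes, keeping mixed IV-C0 apart from Enterococcus-dominated IV-C2. Have both people score the same slides, blind to clinic and profile, and tabulate the results within each subtype. Expect mainly low scores for IV-C2. Suspect leniency if one reader consistently scores those same slides below the other.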